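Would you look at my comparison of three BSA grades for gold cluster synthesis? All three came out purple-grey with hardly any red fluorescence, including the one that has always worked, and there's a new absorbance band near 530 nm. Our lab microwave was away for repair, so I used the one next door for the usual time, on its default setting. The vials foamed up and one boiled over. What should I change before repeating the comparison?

Change the heating first. The borrowed microwave probably ran at full power and overheated everything. The purple-grey colour and 530 nm band indicate larger gold nanoparticles, and since your reliable BSA failed too, this run can't rank the grades.

Start with fresh mixtures, as these won't recover. Using only the reliable grade, match your usual wattage as closely as possible and heat in 5 to 10 second bursts, cooling between them to avoid foaming. Low settings often just pulse full power. Once you get a brown solution with red fluorescence and no 530 nm band, repeat the comparison with identical volumes and vial positions.

If that proves fiddly, incubate all three together at 37 °C and about pH 12 for 12 hours. The even heating also makes for a fairer comparison.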